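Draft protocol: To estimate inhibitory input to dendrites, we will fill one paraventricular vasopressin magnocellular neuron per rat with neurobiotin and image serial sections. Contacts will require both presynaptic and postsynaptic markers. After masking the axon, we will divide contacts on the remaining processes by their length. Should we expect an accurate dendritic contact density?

Comments: Chance appositions are the familiar objection, but requiring paired markers largely answers it. The weaker point is that removing one known contaminant is taken to leave a pure sample. Any others stay in and pull the average toward their own value. Here, unmasked axons would count as dendritic length, lowering the density if they receive fewer contacts, as is likely.

These cells can have two to four axon-like processes arising from the soma or proximal dendrites, so one mask may be insufficient.

1. Finish all fluorescence imaging, including the glutamate transporter vGluT2 on candidate axons, before any diaminobenzidine development.
2. Follow every process to its end, looking beyond myelinated tracts where label vanishes.
3. Mask main axons, their collaterals, and independent processes that contain vGluT2, run far at constant diameter or branch extensively into thin beaded strings. Count each class separately.
4. Leave short beaded offshoots of dendrites unclassified, and report density with and without them.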